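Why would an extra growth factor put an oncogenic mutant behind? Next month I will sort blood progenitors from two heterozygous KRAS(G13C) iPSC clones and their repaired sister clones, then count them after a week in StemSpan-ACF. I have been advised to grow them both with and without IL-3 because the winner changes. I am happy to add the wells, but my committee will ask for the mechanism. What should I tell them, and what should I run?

Tell them the mechanism is unsettled. These mutants cycle more and die less than wild type in SCF/FLT3L, but yield fewer cells than wild type with IL-3. Mutant KRAS may compensate for weak stimulation yet disrupt signaling under IL-3, causing arrest or death. Alternatively, the mutant sort may contain fewer strongly IL-3-responsive progenitors.

Labs' results differ, so check your clones in SCF/FLT3L with and without IL-3 over three differentiations, measuring viable counts, EdU uptake and Annexin V/7-AAD. Expect a flip, and show your committee the ranking measured in each medium.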